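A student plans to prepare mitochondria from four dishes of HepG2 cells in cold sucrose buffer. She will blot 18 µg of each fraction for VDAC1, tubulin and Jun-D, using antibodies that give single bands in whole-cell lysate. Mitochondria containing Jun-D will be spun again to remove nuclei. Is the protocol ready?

Her decision assumes that a marker has only one source. Where there are others, their signal is all credited to the expected one. In cold-exposed mouse brown fat, for instance, a standard macrophage marker also labels dendritic cells, whose division probably inflates estimates of macrophage proliferation.

Here the second source is the organelle being purified. Clean mitochondria will look contaminated, and further spins will lose material while the band persists.

The protocol needs changing, because Jun-D, like c-Jun, resides in HepG2 mitochondria as well as nuclei. She should judge carryover with histone H3, keeping the dye front on the gel to retain this 17 kDa protein. A VDAC1-rich, tubulin-poor fraction passes if H3 is at most barely detectable there while strong in the nuclear lane.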